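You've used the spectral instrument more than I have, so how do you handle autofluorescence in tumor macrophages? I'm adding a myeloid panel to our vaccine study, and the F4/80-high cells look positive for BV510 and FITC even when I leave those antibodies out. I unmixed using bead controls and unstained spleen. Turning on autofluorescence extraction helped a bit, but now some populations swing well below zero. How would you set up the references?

I'd replace the spleen with unstained tumor digest as your autofluorescence reference. Tumor macrophages are much brighter than splenocytes and have a different spectrum, with broad emission that overlaps BV510 and FITC. Extracting the spleen signature therefore subtracts the wrong shape, which probably explains both the residual signal and the negative populations.

1. Prepare unstained tumor with the same digestion and fixation as your samples, and collect a few hundred thousand events. Pool within treatment groups, and check whether vaccination changes the signature.
2. In the raw data, plot scatter and the violet and blue detectors around 500 to 550 nm. Gate the bright macrophages separately from lymphocytes and tumor cells. A tube with only F4/80 in a red-excited dye helps locate them, but take the signature from the unstained tube.
3. Extract the distinct signatures, usually two or three. If your software lacks multiple extraction, enter the macrophages as an extra fluorochrome. Leave out near duplicates, with similarity above about 0.98, because they add noise.
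4. Keep beads where they unmix correctly, but use cells for the viability dye and any troublesome antibody. Each positive must be at least as bright as your sample and paired with a negative of the same autofluorescence. Never pair F4/80-positive macrophages with negative lymphocytes.
5. Unmix again and inspect the unstained tumor and your BV510 and FITC minus-one controls. Macrophages should center near zero.

The unstained tumor is also the quickest diagnostic. If it is skewed, the autofluorescence signatures still need work. If it looks right but the minus-one controls don't, suspect a single-stain reference, especially F4/80, or a degraded tandem. Symmetric spread around zero is normal, whereas a clearly negative median or diagonal tail indicates an unmixing error.

If those two channels remain noisy, use them for lymphocyte markers and move dim macrophage markers to red-excited dyes such as APC or Alexa Fluor 647, where autofluorescence is much lower.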